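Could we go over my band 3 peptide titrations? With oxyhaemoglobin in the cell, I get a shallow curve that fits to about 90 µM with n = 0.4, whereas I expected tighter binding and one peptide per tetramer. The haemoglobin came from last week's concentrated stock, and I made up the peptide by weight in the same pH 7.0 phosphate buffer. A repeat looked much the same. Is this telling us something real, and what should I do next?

The weak binding is probably real, but I wouldn't believe the n. The acidic N-terminus of band 3 binds in the 2,3-BPG cavity between the β chains, which is open in deoxyhaemoglobin and narrows on oxygenation. You are using the low-affinity form, and phosphate competes for the same site.

A shallow curve also can't separate n from enthalpy, so 90 µM is only approximate. Check your units too, because one peptide per tetramer gives n = 0.25 if you entered haem concentration.

I'd proceed in this order:

1. Prepare fresh haemoglobin and strip its BPG by gel filtration in 0.1 M NaCl at about pH 7.5. Scan the old stock too, since a band at 630 nm means methaemoglobin has accumulated.

2. Dialyse into 10 to 20 mM Bis-Tris at pH 6.5 with about 10 mM NaCl. Binding is largely electrostatic, so lower salt and pH should strengthen it.

3. Dissolve the peptide in the dialysate and match the pH, because residual TFA can produce heats that resemble weak binding. Quantify it by A280 if it contains tyrosine, or by amino acid analysis. Powder is often only 60 to 80% peptide, although that error would push n up.

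4. Titrate 0.75 to 1 mM peptide into 50 µM tetramer at 25 °C, with a blank of peptide into buffer. Tighter binding here shows that your earlier conditions were part of the problem.

5. Repeat with deoxyhaemoglobin, which is the decisive comparison. Deoxygenate under humidified nitrogen or argon, purge the peptide and cell, and load with a gastight syringe. Ordinary degassing isn't enough. Check for the single band near 555 nm before and after the run, without admitting air.

I'd expect the deoxy run to be clearly tighter, with n near one per tetramer. If you can't keep the calorimeter anaerobic, measure the rise in P50 with peptide concentration in a tonometer instead. If you need the oxy affinity itself, fix n at one per tetramer and titrate to several times the Kd.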